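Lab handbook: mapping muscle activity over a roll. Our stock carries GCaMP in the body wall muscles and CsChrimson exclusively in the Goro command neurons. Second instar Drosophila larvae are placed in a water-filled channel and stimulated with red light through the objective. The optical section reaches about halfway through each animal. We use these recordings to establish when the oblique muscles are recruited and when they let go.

Light through the objective skews the available views when it activates nociceptors. Larvae roll toward that input, so the facing muscles are mostly seen contracting. In this stock, the red light acts on Goro, downstream of the sensory neurons, and supplies no one-sided nociceptive cue. Both views can be expected, so keep the trigger and follow the normal procedure.

1. Record at about 60 frames per second. A rotation can finish in under two seconds, and neighboring muscles are recruited in quick succession.
2. Log each roll's direction and, separately, whether the facing muscles enter or leave the bend. Direction alone does not identify the phase. Keep the counts from before exclusions so that readers can see what was sampled.
3. Collect until you have enough of each view, and analyze the two sets separately. A half-depth section shows only one phase in a given roll.
4. Mark a muscle as active only if it brightens and shortens, because movement alone can change brightness. Track a few identifiable muscles and confirm that ΔF/F = (F − F0)/F0, with F0 as baseline fluorescence, rises toward the bend.
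5. Convert time to phase = (t − t0)/T. Here t0 is when the ventral midline of a middle segment is centered, and T is the time until it is centered again. This puts fast and slow rolls on one scale.
6. Take onsets from contracting views and describe release from relaxing views. Muscles blur together inside the bend, so losing sight of one does not show that it has switched off. List quiet muscles as undetected in that phase.
7. Confirm that homologous muscles activate nearly together across segments and that opposite roll directions mirror each other. Both follow from a wave traveling around the body, so departures are a reason to recheck muscle identities and alignment.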